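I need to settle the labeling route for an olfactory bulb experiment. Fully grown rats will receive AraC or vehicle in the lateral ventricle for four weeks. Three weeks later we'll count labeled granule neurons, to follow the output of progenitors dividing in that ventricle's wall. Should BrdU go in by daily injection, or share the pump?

Skull growth could shift a cannula, but these animals have finished growing.

What gives me pause is counting so far from the infusion. A chemical that is removed while crossing tissue can miss distant dividing cells. That probably explains why ventricular BrdU and AraC seem ineffective in the medial amygdala, which calls for systemic label and separate proof of suppression.

But that failure requires the divisions to happen out of reach. Mine happen at the ventricle wall, and the daughters carry the label in their DNA as they migrate. Neither drug has to travel to the bulb.

I'll put BrdU in both groups' pumps, add AraC to one group's, and count the bulbs as scheduled, with no injections.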